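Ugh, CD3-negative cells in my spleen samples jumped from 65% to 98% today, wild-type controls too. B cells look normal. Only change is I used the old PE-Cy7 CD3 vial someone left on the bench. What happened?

That CD3 vial has almost certainly gone off. Light and warmth degrade PE-Cy7, so your T cells lose their Cy7 signal and land in the negative gate. That fits with the wild types shifting too and the B cells looking normal.

1. Look at the PE channel in today's files, uncompensated. A degraded tandem emits in PE, so a new PE-positive population of roughly 30% among lymphocytes, outside the B cells, would confirm it.
2. If there's no signal in either channel, the antibody may be dead, missed from the mix or simply the wrong one. Check that the label says anti-mouse.
3. Stain spare wild-type splenocytes with the old vial and a good one side by side. If only the good one works, bin the old one. If both fail, run PE-Cy7 compensation beads to check the detector and filter.

If you have cells left, restain with good antibody and make a new compensation control from that same vial, since tandem spillover varies between lots. Use unstained cells if possible, because the old antibody may still be occupying CD3.

Otherwise, you may be able to recover T cell frequencies from CD4 and CD8, TCRβ or CD90 if they were in the panel. Don't use today's CD3-negative gate, and distrust anything measured in PE, as compensation won't reliably rescue it.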